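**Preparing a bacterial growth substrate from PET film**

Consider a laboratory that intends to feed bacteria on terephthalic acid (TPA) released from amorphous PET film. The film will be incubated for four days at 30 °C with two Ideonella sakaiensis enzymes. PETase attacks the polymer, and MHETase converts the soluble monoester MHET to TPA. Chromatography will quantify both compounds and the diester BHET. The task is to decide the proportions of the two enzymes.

Because MHET inhibits PET breakdown, it is tempting to supply enough MHETase to remove it all. A helper enzyme can, however, slow the attack on the solid. With the related pair FAST-PETase and free KL-MHETase on dilute powder, raising the helper dose lowers one-day conversion even as purity climbs. An intermediate dose moves ahead only late in the second day. Dosing for purity thus sacrifices early yield, while an early screen discards the eventual winner.

Laboratories do not all find the same behavior, so measure it on the film. Prepare triplicates with equal PETase and either zero, one-third or one mole of MHETase per mole of PETase. Sample at 24 and 96 hours, and calculate:

Conversion = 192.2 g/mol × (mol TPA + mol MHET + mol BHET) / initial film mass in grams.

Report TPA's fraction of the product as a separate quantity.

Where the mixtures keep up with PETase alone throughout, dose normally within this range. Where they recover from a lag to lead, adopt the best 96-hour ratio. Where the deficit persists, try reducing the MHETase, or reserve it until depolymerization is over.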